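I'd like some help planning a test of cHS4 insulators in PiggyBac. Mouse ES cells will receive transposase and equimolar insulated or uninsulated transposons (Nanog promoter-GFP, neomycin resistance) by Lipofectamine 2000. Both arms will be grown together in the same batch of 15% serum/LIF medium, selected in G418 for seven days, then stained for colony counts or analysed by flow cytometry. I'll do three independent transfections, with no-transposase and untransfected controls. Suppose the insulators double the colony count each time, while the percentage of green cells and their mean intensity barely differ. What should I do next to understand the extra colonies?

A G418-resistant colony requires delivery, integration and sustained neo expression, whereas flow cytometry sees only the survivors. Insulators could therefore rescue poorly expressing insertions without much changing GFP. Nanog does respond to culture conditions, but both arms share the same medium and handling, so that won't explain a repeatable doubling.

Next, separate more integration from better expression. Repeat the transfection, check delivery and donor excision by qPCR at about 48 hours, and split each arm with and without G418. Once free plasmid has diluted out, judged by your no-transposase control, measure transposon copies by digital PCR in the unselected cells. Roughly doubled copies would indicate more integration. Equal copies with twice the colonies would favour protection of neo from silencing.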